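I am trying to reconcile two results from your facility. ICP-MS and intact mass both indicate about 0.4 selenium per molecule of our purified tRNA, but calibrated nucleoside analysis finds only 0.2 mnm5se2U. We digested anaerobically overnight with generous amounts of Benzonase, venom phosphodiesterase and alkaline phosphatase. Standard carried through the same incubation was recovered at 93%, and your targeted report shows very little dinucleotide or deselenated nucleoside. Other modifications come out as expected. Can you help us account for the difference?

My best bet is a product outside our targeted list. Extensive digestion with these enzymes can release mnm5se2U partly as a form 154 Da heavier, apparently as the dinucleotide is cleaved. The 93% recovery shows that free nucleoside survives, but does not test its release from tRNA.

1. Search the whole full-scan chromatogram at m/z 506.0 ±0.2 ([M+H]+, or 504.0 in negative mode). Confirm by selenium isotope pattern, base fragments and absence from an enzyme blank. Its structure and response are unknown, so if it is substantial, report 0.2 as a lower bound.
2. To test for resistant fragments, denature an aliquot, predigest anaerobically with nuclease P1 near pH 5.5 for two hours, then continue as usual. A rise toward 0.4 would confirm a digestion problem, but track 506.0 here too.
3. Selenium may be in another form, such as cmnm5se2U, nm5se2U or a diselenide. Search for its isotope pattern, and compare a DTT-treated aliquot.
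4. The standard's concentration could be wrong, which recovery would not reveal. Check the stock by ICP-MS.

To close the balance, measure selenium in the whole digest, filtrate and any retentate, then use LC-ICP-MS to quantify each form.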